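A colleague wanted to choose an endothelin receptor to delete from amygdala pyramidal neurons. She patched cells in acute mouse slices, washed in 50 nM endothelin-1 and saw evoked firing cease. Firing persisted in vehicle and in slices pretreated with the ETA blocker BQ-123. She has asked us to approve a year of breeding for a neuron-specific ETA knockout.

Blood vessels in an acute slice can still contract, and endothelin-1 constricts them from about 1 nM. Recordings then deteriorate and lose spikes, probably because the tissue moves. Her blocker also acts on vascular receptors, so it may simply have kept the slice still. Vehicle causes no constriction and settles nothing either. These data cannot identify a neuronal target, and breeding should wait.

She should try 50, 100 and 200 pM on separate slices while imaging a large vessel near the pipette. The dose to keep is the highest that leaves the vessel unchanged and series resistance within 15% of its starting value for half an hour. That will probably be 200 pM, although the figure is thinly supported and needs this check.

At that dose, she should look for reduced firing relative to time-matched vehicle, with spikes still obtainable. She can then test 1 nM BQ-123 and the ETB blocker BQ-788 at 2 nM, each with and without peptide, since ETB blockade alone can increase firing. ETB is the likelier target in these neurons.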